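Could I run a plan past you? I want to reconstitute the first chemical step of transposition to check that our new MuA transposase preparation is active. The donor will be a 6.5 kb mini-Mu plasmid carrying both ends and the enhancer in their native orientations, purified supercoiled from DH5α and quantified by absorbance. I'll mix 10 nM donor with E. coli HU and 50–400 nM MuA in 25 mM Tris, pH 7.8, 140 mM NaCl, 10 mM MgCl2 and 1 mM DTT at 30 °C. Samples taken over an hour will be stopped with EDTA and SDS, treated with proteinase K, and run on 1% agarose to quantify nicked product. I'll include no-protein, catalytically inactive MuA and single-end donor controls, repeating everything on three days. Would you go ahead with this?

Let's follow the plasmid through the reaction. MuA assembles on the two ends, helped by the enhancer, HU and negative supercoiling, and nicks one strand at each end. The complex holds the DNA together until SDS and proteinase K remove it, leaving an open circle that separates well from supercoiled donor. We need neither MuB nor target DNA for this step, and the salt, magnesium and temperature are suitable.

Could we run short of protein? A tetramer per plasmid requires 40 nM MuA, so the lowest concentration may convert little if the preparation is only partly active. The highest gives us a tenfold excess, however, so the titration covers that. Absorbance could overestimate the donor if RNA is present, but we can read nicked DNA as a fraction of each lane. Plasmid from DH5α should also be supercoiled enough to work without IHF.

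The more serious worry is that any nick produces the same band. The no-protein control shows the open circle already present, while inactive MuA with HU should expose nuclease in the shared components. That mutant comes from a separate purification, though, so we cannot assume it carries the same contaminants as the new preparation. The single-end donor closes this gap because it meets the very same protein. A stray nuclease should nick both plasmids, whereas MuA should strongly favour the one with two ends.

We might also ask whether the two bands report mass equally. Supercoiled and nicked DNA bind stain somewhat differently, which can bias the percentage converted. That would matter for a precise specific activity, but it would not create a product that accumulates with time and depends on both ends and an intact active site.

I would go ahead as planned. I am fairly confident that the risk of a misleading result is low, because these conditions support cleavage and your controls already distinguish it from the plausible alternative sources of nicking.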